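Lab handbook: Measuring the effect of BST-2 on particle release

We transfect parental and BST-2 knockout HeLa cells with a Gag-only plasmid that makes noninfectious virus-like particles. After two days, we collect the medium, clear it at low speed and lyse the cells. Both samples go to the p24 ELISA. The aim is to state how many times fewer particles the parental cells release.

The usual calculation divides one medium reading by the other, but this also counts free capsid protein, which tethering need not retain. Most parental p24 may be non-pelletable, so a 5–8-fold difference can conceal roughly 20–40-fold in particles. Labs differ on this, so check our cells as follows.

1. Reserve some clarified medium, because recovery is judged against this input.
2. Spin equal volumes at 23,000 g for three hours to separate particles from free antigen.
3. Assay input, pellet and supernatant, multiplying concentrations by volumes. Confirm that the fractions sum to the input, since pellet loss can exaggerate restriction.
4. Calculate pellet/input for each line. Only similar values justify using unspun medium.
5. Report the knockout/parental pellet ratio, normalized to cellular Gag to allow for expression differences. It reflects particle number if Gag per particle is comparable.
6. Immunoblot serial dilutions of the knockout pellet to find which matches the parental band. Compare processing too, because many ELISAs detect uncleaved Gag poorly.

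Until then, record the medium ratio as a probable lower bound on the particle ratio.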